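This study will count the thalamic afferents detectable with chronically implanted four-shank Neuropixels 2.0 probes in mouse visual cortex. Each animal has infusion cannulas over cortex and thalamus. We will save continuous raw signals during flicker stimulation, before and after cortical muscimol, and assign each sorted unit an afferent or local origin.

We will not require afferents to hold their rate, since cortical muscimol can reduce it by about 80%. Where surrounding neurons are almost silent, we will calculate each stable unit's post-drug to pre-drug rate ratio. Putative afferents must clearly exceed their neighbors' ratios and show, in averaged multichannel waveforms, a second peak lasting over 1 ms across more than roughly 100 µm. Units meeting only one criterion will stay unassigned. Because evidence across labs is mixed and our geometry may behave differently, we will verify that thalamic inactivation eliminates the remaining firing.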